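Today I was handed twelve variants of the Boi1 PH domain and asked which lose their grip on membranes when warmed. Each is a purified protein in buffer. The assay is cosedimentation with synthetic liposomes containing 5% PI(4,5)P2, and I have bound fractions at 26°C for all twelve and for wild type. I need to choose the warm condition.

I remember that boi1 cells can fail at 35°C and recover at 37°C, possibly because they make more PI(4,5)P2 when heated. That would matter if I were scoring colonies. My tubes, however, hold only purified protein and liposomes of fixed composition, so nothing can mount a compensating response.

I will make the ordinary comparison of 26°C with 37°C, including wild type and a no-liposome control to catch aggregation. If no variant weakens, I will go warmer while wild type still binds. My conclusions will concern binding in vitro.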